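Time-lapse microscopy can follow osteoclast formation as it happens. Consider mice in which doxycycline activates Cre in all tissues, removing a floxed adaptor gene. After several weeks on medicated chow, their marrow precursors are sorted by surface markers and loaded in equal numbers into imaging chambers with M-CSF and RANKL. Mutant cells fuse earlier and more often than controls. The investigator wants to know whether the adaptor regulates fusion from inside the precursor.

A quick reading would credit the adaptor with an internal function when all the extra fusion might reflect conditioning in the mutant mouse. Sorting matches surface markers, but cells with identical markers can have received very different signals. Finer imaging only measures their combined genotype and history more precisely.

To separate these, sort precursors from animals never fed doxycycline. Split each donor's cells between doxycycline and vehicle in M-CSF, titrating for efficient deletion and good survival. Treat cells from Cre-negative littermates identically. Confirm that the adaptor protein has gone, replate equally, and begin filming with RANKL, including a submaximal concentration and chambers without it. Verify osteoclast identity by TRAP staining and resorption.

Calculate the doxycycline-minus-vehicle change in fusion rate for Cre-positive donors, then subtract the corresponding Cre-negative change. Recovering the original acceleration supports intrinsic action. A narrow confidence interval around zero favours an influence from other cells, although functions in earlier progenitors or under missing tissue signals remain untested. The first recordings alone should not be offered as evidence of cell autonomy.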